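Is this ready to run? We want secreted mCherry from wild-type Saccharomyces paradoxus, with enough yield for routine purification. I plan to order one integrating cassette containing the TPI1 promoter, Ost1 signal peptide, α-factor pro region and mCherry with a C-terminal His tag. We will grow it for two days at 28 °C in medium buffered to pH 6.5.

Best answer: People will warn you that acidic yeast medium can dim fluorescent proteins, but your buffer covers that. My hesitation is that you are betting on a pair of enhancements without trying either separately. If both relieve one bottleneck, the second may bring only liabilities.

Your pair is Ost1 and the pro region. For superfolder GFP, the latter mainly rescues posttranslational entry into the endoplasmic reticulum, a problem that cotranslational Ost1 avoids. In wild-type S. cerevisiae, combining them speeds export yet lowers secretion, with an unexplained increase in Vps10-dependent vacuolar loss. Your closely related yeast might do likewise, and with one construct you would never notice the shortfall. However, the hybrid suits that GFP in Pichia and appears to suit mRuby2 in S. cerevisiae.

Reports conflict, and even fluorescent proteins seem to differ, so order three cassettes: your hybrid, a direct Ost1 fusion without the Kex2 site or spacer, and one with the complete α-factor leader. Integrate each once at the same locus and grow them together. Immunoblot pellets and supernatants, check size for uncut leader, and scale up the one that releases the most properly cleaved mCherry.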